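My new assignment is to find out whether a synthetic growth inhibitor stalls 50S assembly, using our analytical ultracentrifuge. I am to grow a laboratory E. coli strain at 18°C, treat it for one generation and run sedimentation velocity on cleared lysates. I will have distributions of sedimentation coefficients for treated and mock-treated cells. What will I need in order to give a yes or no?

Most people would first look for a new species around 40S and call it a stalled subunit. I can't, because vancomycin, which targets the cell wall, also puts a particle there. That is known from sucrose gradients under one condition, E. coli in LB at 15°C after about one untreated doubling. It might be a lysis product or a precursor that accumulates indirectly. A more precise coefficient won't tell me what a particle is, and I need to check my own temperature and instrument.

The controls matter most. I'll measure doubling time and minimum inhibitory concentrations (MICs) at 18°C, then run vehicle, vancomycin, chloramphenicol and our inhibitor at matched times and MIC multiples. I'll sample early and at one doubling. If vancomycin gives the same species, position shows nothing specific at that time, and I'll try earlier samples.

The analytical run gives me no fractions, so I also need preparative gradients. I'll add [14C]-uridine with the drugs to parallel cultures and record counts and A260. Primer extension will give the unprocessed share of rRNA, which I'll compare with matching vehicle fractions because even normal 30S holds plenty of unprocessed 16S. Mass spectrometry will give the proteins. Unprocessed 23S, the assembly factor DeaD and a shortage of late-binding proteins would fit a 50S precursor.

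After labeling, I'll wash out the drug and chase with a 1000-fold excess of unlabeled uridine, treating vehicle cells likewise. Productive precursors should give way to 50S and 70S. A lingering peak would be inconclusive, since dead-end intermediates linger too. Neither composition nor chase is yet known to separate vancomycin's particle from a precursor.

Finally, I'll check that bulk translation, cell-free translation and ribosomal protein synthesis are intact. I'll answer yes only if all these lines agree. Until then, any new species goes in my notebook as a candidate.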